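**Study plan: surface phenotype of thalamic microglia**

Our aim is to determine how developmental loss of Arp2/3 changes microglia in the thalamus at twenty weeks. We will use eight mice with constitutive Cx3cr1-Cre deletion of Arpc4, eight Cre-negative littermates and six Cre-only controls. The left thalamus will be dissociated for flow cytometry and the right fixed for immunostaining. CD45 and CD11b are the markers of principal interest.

**Rationale.** Adult mice of this genotype have reactive microglia that remain CD45-low and fall into CD11b-high and markedly CD11b-low populations. A standard CD45-low, CD11b-high gate omits one of them and hides much of the CMD11b change. We will therefore impose no CD11b threshold at entry, and will not predict a CD45 increase from reactive histology.

**Acquisition.** Every staining batch will contain all three genotypes. The parent gate will comprise live, single CD45-positive cells negative for CD3, CD19, Ly6C and Ly6G. The microglial markers P2RY12 and TMEM119 will play no part in selection, because both decrease in these mutants.

**Inspection.** We will plot the complete CD11b distribution against CD45 for each animal, beside its batch controls. As a first approach to locating background, we will stain one aliquot with everything except anti-CD11b.

**Gating rules.** A CD11b-low population found only in mutants will receive its own gate. If none is present and the standard gate encloses the mutant cells, the standard gate will be used. Any upward shift in CD45 will prompt a wider gate and a check of cell identity.

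**Outcomes.** The primary outcome will be each population's percentage of the parent gate. Secondary outcomes will be median CD45 and CD11b within each population. The mouse will be the unit of analysis.

**Histology.** We will first verify, in mutants and controls, that the microglial marker IBA1 labels the cells identified by nuclear PU.1. We will then score CD11b within IBA1-positive cells, most of which lack detectable CD11b in adults of this line. If IBA1 fails verification, the first alternative to try will be PU.1-positive cells inside the brain tissue proper. Agreement between tissue and flow percentages will not be required.

**Reporting.** These stains leave open whether the dim cells are resident microglia or macrophages from blood or brain borders. We will call them CD45-low, CD11b-low cells and present them alongside the CD11b-high population for every mouse.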